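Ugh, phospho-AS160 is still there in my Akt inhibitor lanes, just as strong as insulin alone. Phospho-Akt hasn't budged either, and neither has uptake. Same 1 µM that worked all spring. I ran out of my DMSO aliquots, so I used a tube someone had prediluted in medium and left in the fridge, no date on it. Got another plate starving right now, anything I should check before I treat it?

Don't use that fridge tube on this plate. It's by far the likeliest culprit, since inhibitor left in medium can degrade, precipitate or stick to plastic, and you can't be sure of its starting concentration. All three readouts failing together fits with the cells getting little active drug.

Make fresh DMSO stock from powder, or borrow a dated frozen aliquot, and check that it's fully dissolved. Stay at 1 µM with your spring pretreatment time. A 1 mM stock diluted 1:1,000 into warm medium just before use gives you that with 0.1% DMSO. Match the vehicle and keep the inhibitor present during insulin stimulation.

Run basal, insulin alone and insulin plus fresh inhibitor. If you have a spare well, insulin plus the fridge material would settle the question. Phospho-Akt should fall with an allosteric inhibitor such as MK-2206, but can hold steady or rise with an ATP-competitive one, in which case go by phospho-AS160 or phospho-PRAS40.

If you can't get good stock today, put the plate back in complete medium and starve it again once you have some, allowing at least overnight recovery. Stretching the starvation could change both basal uptake and the insulin response.

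Should fresh drug also fail, recheck the dilution arithmetic and the compound name on the vial, then whether the insulin dose or the BSA or serum content has changed, since extra protein can bind inhibitor. After that, try a new vial at 0.3, 1 and 3 µM. While you have the stock out, freeze a batch of dated single-use aliquots.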